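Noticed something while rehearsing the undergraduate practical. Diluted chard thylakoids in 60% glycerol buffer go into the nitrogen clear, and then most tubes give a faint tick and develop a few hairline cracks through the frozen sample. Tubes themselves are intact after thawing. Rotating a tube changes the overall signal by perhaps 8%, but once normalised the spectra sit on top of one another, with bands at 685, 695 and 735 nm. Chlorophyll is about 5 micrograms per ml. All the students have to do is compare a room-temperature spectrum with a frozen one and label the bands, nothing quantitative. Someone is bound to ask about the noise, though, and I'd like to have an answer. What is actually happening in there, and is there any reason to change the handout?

The tick is the sample cracking, and it's harmless. At 60% glycerol the buffer sets to a glass instead of crystallising, at roughly 160 K. It keeps shrinking on the way down to 77 K, but the outside cools before the middle and the tube wall holds it back. Since it can no longer flow, stress builds until it fractures, much as an ice cube does in a drink.

The cracks act as little mirrors, so rotating the tube changes how much light reaches the detector, and 8% is unremarkable. Your normalised spectra overlap, the chlorophyll is dilute enough to keep reabsorption small, and the bands are where they should be: 685 and 695 nm from the PSII core (mainly CP43 and CP47, respectively), and 735 nm from PSI with its antenna.

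I'd leave the method alone and just add: "You may hear a tick and see fine cracks as the frozen sample contracts. This is normal and may change the overall signal, but not the band positions. Keep the tube still during the scan."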